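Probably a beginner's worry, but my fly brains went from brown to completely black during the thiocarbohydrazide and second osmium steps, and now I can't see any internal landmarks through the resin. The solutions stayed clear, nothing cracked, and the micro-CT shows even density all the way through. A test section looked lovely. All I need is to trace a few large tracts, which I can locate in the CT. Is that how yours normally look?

Yes, completely black is how they should look. Thiocarbohydrazide binds the first osmium and captures more during the second treatment, making the whole brain opaque. Even CT density and a good test section tell you the staining worked, so carry on and use the CT as your map.

1. Reslice the scan to match your cutting plane, and measure the depth of each tract from the block face. If the block has no clear reference, trim one corner asymmetrically and rescan.
2. Trim to about 20 to 30 micrometres short of the target, keeping track of the microtome advance.
3. Approach with sections of 0.5 to 1 micrometre, comparing the brain outline and oesophageal foramen with the CT.
4. Switch to thin sections just before the tract appears. You probably won't need any poststaining.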